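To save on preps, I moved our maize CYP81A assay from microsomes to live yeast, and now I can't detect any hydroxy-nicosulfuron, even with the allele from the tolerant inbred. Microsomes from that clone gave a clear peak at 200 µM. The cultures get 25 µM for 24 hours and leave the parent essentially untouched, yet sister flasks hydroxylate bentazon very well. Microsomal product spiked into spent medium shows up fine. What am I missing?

Live yeast can miss nicosulfuron activity that microsomes reveal, most likely because too little reaches the enzyme, though that cause is unconfirmed. It is a polar weak acid, largely ionised above about pH 5, so it probably enters yeast poorly, and pumps such as Pdr5 may export what gets in. Bentazon turnover shows that the P450 and reductase work, and your spike clears the detection method, but neither shows nicosulfuron uptake. The eightfold drop in dose is the other suspect, especially if the Km is high.

To separate them, run microsomes and live cells side by side at 25 and 200 µM. If microsomes make product at 25 µM and cells fail at both, access is the likely problem. If both work only at 200 µM, simply raise the dose. Extract a washed cell pellet too, to check parent uptake and in case a little product is retained inside.

In the same experiment, try induced cells at OD600 20 to 50 in citrate-phosphate buffer with galactose, at pH 4.5, 5.5 and 7, with 200 µM nicosulfuron and good aeration. Lower pH favours uptake but also speeds sulfonylurea hydrolysis, so include cell-free controls and judge by product at 2, 6 and 24 hours. If that fails, a pdr5 snq2 yor1 deletion host would address efflux.

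The dependable way to save work is one large microsome batch per allele, frozen in single-use aliquots with 20% glycerol at −80 °C. Cleared glass-bead lysate with 1 mM NADPH may also be enough for screening. Retest any negative allele in microsomes before calling it inactive toward nicosulfuron.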